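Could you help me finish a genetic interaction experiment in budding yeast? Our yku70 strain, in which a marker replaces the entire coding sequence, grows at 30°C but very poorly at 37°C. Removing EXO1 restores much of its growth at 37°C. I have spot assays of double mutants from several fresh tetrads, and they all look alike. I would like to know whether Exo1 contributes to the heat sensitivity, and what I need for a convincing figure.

Your reading is reasonable, and the standard genetic comparison will do the job.

Rescue of a heat-sensitive mutant needs extra care when the allele makes an unstable protein. The healthier strain may just have recovered that protein, so one would blot it at restrictive temperature before interpreting anything. Your strain lacks the whole YKU70 coding sequence. There is no Yku70 to stabilize or overproduce, and a blot for it would add nothing. Your doubles really are growing without it, so proceed as follows.

1. Confirm both deletions by PCR in the segregants you intend to show. Take wild type, both single mutants and the doubles from the same cross so that their backgrounds are comparable.

2. Grow them at 30°C for a similar number of generations. Adjust the cultures to equal density, spot tenfold serial dilutions on two plates, and incubate one at 30°C and the other at 37°C. Put all four genotypes on each plate.

3. Photograph the plates after two to three days and repeat with fresh cultures. The exo1Δ single mutant shows whether the deletion changes growth at high temperature by itself.

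4. Return EXO1 to the double on a low-copy plasmid under its own promoter, alongside an empty vector. Heat sensitivity should come back only with the gene. Together with your consistent segregants, this is the usual evidence that the phenotype belongs to the deletion.

5. If you want to attribute the effect to nuclease activity, include a nuclease-defective version of EXO1 in that experiment.

If complementation works, report that Exo1 contributes to the growth defect of cells lacking Yku70 at 37°C. This fits its known role in resecting poorly protected telomeres, although demonstrating that mechanism in your strains would require measuring telomeric single-stranded DNA.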